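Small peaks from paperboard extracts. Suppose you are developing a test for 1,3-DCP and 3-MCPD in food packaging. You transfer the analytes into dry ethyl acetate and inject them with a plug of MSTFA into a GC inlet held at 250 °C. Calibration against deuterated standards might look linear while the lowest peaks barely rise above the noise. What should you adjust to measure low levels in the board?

Look at inlet temperature before extracting more board. In ethyl acetate, sandwich silylation of these compounds produces a greater response near 100 °C than at 200–250 °C, probably because the reagent leaves a hot liner too soon. A good calibration line doesn't rule this out, as the deuterated standards lose signal along with the analytes. Not every lab sees the same pattern, so run the following comparison on your system.

First, set up a sandwich of 1 µL of MSTFA, 0.2 µL of air and 1 µL of standard. Use a splitless time of 60 seconds, and inject it three times at each of 100, 150 and 250 °C. There is no benefit in cooling below 100 °C, where the signal weakens and becomes erratic.

Next, prepare a reference from 20 µL each of standard and MSTFA. Hold it at 70 °C for 60 minutes in a sealed vial with an unpierced septum. Inject 2 µL, without extra reagent, at the same three temperatures.

Then compare the raw peak areas, leaving the internal standard ratios aside. For each compound, calculate apparent yield as the sandwich area divided by the highest reference area. This reflects transfer to the column as well as reaction. A value below one half is normal even at 100 °C.

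Read the result for whichever compound is harder to detect. When only the sandwich gains from cooling, use its best repeatable temperature. When the reference gains too, cool the inlet and also inspect the liner and reconsider the injection volume. When 250 °C performs as well or better, retain it.

Finally, spike board at the intended reporting limit, adding both deuterated analogues before extraction. If the spikes pass at your chosen temperature, adopt it. If the peaks remain too small, derivatize the extracts in sealed, unpierced vials at 70 °C for 60 minutes.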